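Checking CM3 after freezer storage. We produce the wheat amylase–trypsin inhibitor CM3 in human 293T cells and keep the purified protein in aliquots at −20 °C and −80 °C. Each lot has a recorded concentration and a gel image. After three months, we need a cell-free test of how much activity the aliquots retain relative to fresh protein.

Recombinant wheat inhibitors of this family can lack both namesake activities, so amylase and trypsin assays may score even fresh CM3 as inactive.

1. Use α-glucosidase, because it is the best-supported target for 293T-derived CM3.
2. Confirm that fresh protein inhibits dose-dependently and a mock purification does not, because the evidence is thin.
3. Preincubate the enzyme with CM3 dilutions, add p-nitrophenyl-α-D-glucopyranoside, and compare rates at 405 nm with matched buffer to find each half-inhibitory concentration (IC50).
4. Report percent activity as 100 × IC50(fresh) / IC50(stored), since weakened protein requires higher doses.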